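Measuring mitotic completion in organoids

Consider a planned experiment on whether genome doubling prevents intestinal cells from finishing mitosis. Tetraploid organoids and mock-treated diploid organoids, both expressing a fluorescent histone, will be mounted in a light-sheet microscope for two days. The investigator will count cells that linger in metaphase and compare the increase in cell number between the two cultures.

This design measures division under recording conditions. A diploid control in the same instrument accounts for those conditions only if ploidy makes no difference to how cells withstand them.

Observation can itself create an arrest. When mouse germinal-vesicle oocytes are fused with a metaphase II spindle-chromosome complex, most fail to begin anaphase during confocal time-lapse, but the block does not occur in unimaged cells. Its extension to organoids or light-sheet instruments is not established, so the sensible starting point is a direct test, especially when recorded diploids also divide poorly.

Split each reporter-expressing culture into a recorded portion and a portion that stays in the incubator. Fix a starting sample for baseline counts. At the end of the recording, fix all four portions together and measure cell number and the proportions of mitotic cells before and after anaphase onset. Repeat with independent cultures.

A defect restricted to recorded organoids should be described as a failure during live imaging. Credit genome doubling with only the shortfall that unrecorded tetraploids show against unrecorded diploids.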